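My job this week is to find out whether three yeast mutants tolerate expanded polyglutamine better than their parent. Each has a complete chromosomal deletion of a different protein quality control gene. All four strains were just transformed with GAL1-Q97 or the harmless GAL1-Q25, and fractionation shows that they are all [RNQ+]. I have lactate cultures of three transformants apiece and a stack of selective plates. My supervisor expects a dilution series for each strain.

Is there any reason not to go straight from lactate to the plates? There would be if galactose also had to switch on the protective gene. In that arrangement, aggregation can outrun protection, leaving a handful of colonies that are easily mistaken for escapers. I would then add a night in liquid galactose before spotting.

Here the changes being tested are deletions. Each gene product has been missing for many generations, and the only construct waiting for galactose is the polyQ. Any protection the deletion offers is already in place, so the ordinary drop test answers the question.

The plan is to match optical densities, prepare tenfold series, and spot each mutant beside the parent on galactose and glucose. I will photograph the plates after two and three days at 30°C. The glucose plate checks my pipetting, and Q25 shows whether a deletion alters growth on galactose by itself. I will report a mutant as tolerant if all its transformants grow better than the parent with Q97 and a blot shows comparable Q97 expression.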